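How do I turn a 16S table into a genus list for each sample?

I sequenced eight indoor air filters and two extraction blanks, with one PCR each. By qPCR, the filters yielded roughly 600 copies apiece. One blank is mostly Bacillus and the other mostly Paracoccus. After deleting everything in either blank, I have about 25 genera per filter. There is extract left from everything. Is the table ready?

First, split a blank extract into about five reactions before PCR and see whether they share a dominant contaminant. Splitting finished product gives near-perfect agreement and hides the problem.

Most reagent contaminants are so scarce that a reaction gets one molecule or none. Two blanks catch only some, so your 25 genera may include many others.

Your blanks already disagree. If the replicates do too, run replicate PCRs of every filter, and trust only genera that reproduce and that the controls don't account for. At 600 copies, irreproducible detections could make up most of your list.

If the replicates do share a dominant contaminant, drop clusters below 50 reads and take the top five contaminants from each control. Whichever is largest in a given filter sets that filter's bar. Genera exceeding the bar are accepted. Those at 20–100% of it are likely if missing from every blank, and the rest go unreported. Treat 20% as provisional, moving it to where sporadic genera multiply steeply in your replicate blanks, relative to each one's top contaminant.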